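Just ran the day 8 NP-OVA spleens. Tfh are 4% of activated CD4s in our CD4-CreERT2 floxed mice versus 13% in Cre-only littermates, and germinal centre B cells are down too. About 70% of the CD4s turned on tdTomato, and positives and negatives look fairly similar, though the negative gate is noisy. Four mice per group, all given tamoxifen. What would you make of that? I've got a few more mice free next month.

The drop looks real, and your Cre-only controls cover tamoxifen and Cre toxicity. If the tdTomato-negative cells really are just as impaired, the gene may help CD4s support each other's Tfh differentiation, but that rests on your weakest gate.

I'd check three explanations in this order:

- The negative gate may hold too few events. Compare it with the same gate in controls, if they carry the reporter, and aim for at least 100 Tfh events per mouse.
- The reporter may not track deletion. Sort positive and negative CD4s and measure the intact allele by qPCR, or stain for the protein. Rosa26 reporters usually recombine more readily than target alleles, so the negatives may well be intact.
- Intact cells may be suffering from their surroundings, through loss of a T cell signal such as IL-21, or because weak germinal centres can't sustain them. That could hide an intrinsic defect in the deleted cells.

I'd use next month's mice to test that last possibility. About a week after the final tamoxifen dose, transfer roughly 100,000 congenically marked wild-type OT-II cells into both groups, immunise the next day, and compare donor and host Tfh on day 8. Sort for deletion from those same spleens.

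Poor OT-II differentiation only in floxed hosts would show an environmental effect, without excluding an intrinsic one. Normal differentiation alongside low host Tfh favours an intrinsic defect, while recovery of host Tfh suggests the donors supply something missing.

If both stay low, make congenically marked 50:50 marrow chimeras, waiting at least eight weeks before tamoxifen and immunisation. Mutant cells that still fail beside responding controls have an intrinsic defect.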